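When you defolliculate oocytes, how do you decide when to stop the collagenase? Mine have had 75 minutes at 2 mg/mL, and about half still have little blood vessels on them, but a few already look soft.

I'd stop now. Softening means that you're starting to overdigest, and leftover follicle is easier to deal with than damaged cells. A good endpoint is when about half to two thirds are bare, or at the first softening, whichever comes sooner.

- Wash five or six times in calcium-free OR2, until the solution is clear, and discard soft or mottled cells.
- Rock the rest gently in enzyme-free OR2 for 10 to 15 minutes, which often sheds loosened follicles.
- Pass stubborn cells through a wide, fire-polished pipette, or peel them with fine forceps. Visible vessels mean that the follicle is still on.
- Move firm, evenly pigmented cells into ND96 with calcium and antibiotic at 16 to 18 °C. Ideally, sort again and inject tomorrow, when the damage will have shown itself.

You may already have enough bare cells. If you're short, give only the firm, covered ones another 5 to 10 minutes in enzyme, watching closely. If most are soft by morning, start with fresh ovary.

Next time, tease the ovary into clumps of five to ten oocytes so that it digests evenly, and inspect a sample every ten minutes from 30 minutes onwards. The right time changes with each frog and collagenase lot.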